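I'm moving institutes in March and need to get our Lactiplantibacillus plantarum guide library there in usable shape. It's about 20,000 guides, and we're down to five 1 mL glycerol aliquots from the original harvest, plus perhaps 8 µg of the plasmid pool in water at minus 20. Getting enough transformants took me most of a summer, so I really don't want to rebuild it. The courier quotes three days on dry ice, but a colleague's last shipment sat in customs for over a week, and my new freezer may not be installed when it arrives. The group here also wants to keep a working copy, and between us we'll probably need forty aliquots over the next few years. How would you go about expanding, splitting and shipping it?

Expand once, now. Thaw two aliquots into 500 mL selective MRS without inducer, plating dilutions immediately to confirm at least 20 million viable cells (1,000 per guide). Harvest in late exponential phase, after roughly five to seven doublings, resuspend in 60 mL fresh MRS with 20% glycerol, and freeze sixty 1 mL aliquots at minus 80. Sequence the expansion against leftover inoculum to check representation.

Leave half the new aliquots and two originals behind. Ship yours in two batches to a colleague's working freezer, sending the second, with the remaining original, after the first arrives. Use a courier that replenishes dry ice during customs holds, and arrange import paperwork beforehand.

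Separately, send 2 µg of plasmid dried in a tube. It survives delays, though using it means transforming again.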